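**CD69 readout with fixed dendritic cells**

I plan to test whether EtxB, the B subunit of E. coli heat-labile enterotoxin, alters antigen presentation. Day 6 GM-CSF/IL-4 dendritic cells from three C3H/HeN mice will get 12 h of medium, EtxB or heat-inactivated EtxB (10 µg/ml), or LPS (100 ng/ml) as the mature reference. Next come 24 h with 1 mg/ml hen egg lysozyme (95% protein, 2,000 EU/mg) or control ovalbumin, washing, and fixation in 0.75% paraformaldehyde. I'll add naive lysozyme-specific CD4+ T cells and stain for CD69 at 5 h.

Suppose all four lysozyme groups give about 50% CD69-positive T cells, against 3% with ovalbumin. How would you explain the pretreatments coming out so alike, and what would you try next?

A dendritic cell in the medium group rests for 12 h and then meets lysozyme carrying 2,000 EU/ml of endotoxin. At roughly 10 EU per ng, that is 200 ng/ml LPS, twice the deliberate maturation dose. C3H/HeN cells have functional TLR4, so they signal within minutes and raise surface MHC II and CD86 over the following hours. Lysozyme can bind LPS, but it would need to neutralise about 99% or more to leave them resting. By fixation, 24 h later, every group has probably matured.

The T cell then meets a surface loaded from abundant antigen. Early CD69 mainly reflects TCR engagement, so saturation could hide remaining differences, including reduced uptake by cells matured beforehand. The 3% with ovalbumin confirms antigen specificity but says nothing about maturation.

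The likeliest explanation is that endotoxin in the lysozyme erased the contrast between pretreatments, so the result cannot show that EtxB is inactive. Repeat with endotoxin-depleted lysozyme and ovalbumin, ideally below 0.1 EU/ml in culture, and check the EtxB too. Titrate lysozyme from about 1 to 1,000 µg/ml in a 2 to 4 h pulse. Stain CD86 and MHC II before and after loading to confirm that medium and LPS groups still differ at fixation.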